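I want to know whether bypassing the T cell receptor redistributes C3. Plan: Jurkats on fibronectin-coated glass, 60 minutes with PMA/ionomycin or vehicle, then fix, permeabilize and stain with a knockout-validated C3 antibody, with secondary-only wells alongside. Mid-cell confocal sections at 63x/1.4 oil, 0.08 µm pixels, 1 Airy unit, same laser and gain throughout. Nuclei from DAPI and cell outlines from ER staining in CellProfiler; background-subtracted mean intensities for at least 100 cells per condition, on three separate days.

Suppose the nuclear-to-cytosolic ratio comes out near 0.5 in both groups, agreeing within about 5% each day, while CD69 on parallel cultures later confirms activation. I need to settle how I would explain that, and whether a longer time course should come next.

Let's start with what could make two different populations look alike. Fibronectin engages the α4β1 and α5β1 integrins on Jurkats, so our vehicle cells are receiving an adhesion signal. If that had already moved C3 as far as it could go, PMA/ionomycin would add nothing. However, fibronectin alone is mainly a costimulus, much weaker than direct PKC activation plus calcium entry. We would need it to saturate the response, which is possible but unlikely.

Next we have the drugs' effects on our measuring regions. PMA promotes spreading, and ionomycin can reorganize the ER that defines our outlines. With such a thin cytoplasmic rim, either could shift the cytosolic mean. But to hide real translocation, that shift would have to cancel it to within about 5% on all three days. Our optical section, roughly 0.7 µm thick, also sits comfortably within a nucleus several microns across, so blur should only soften a change. Inspecting the masks and eroding the nuclear boundary should be enough.

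Then we should ask what survives fixation and permeabilization and gets counted. Our cytosolic signal includes C3 within the ER and vesicles, while secreted C3 is washed away and surface C3 may fall outside the mask. Movement among those pools could leave the ratio nearly unchanged, so we should check the separate compartment intensities. This limits our claim without undermining the nuclear comparison.

We would therefore explain the result as a real negative: in Jurkats on fibronectin, PMA/ionomycin causes no appreciable net nuclear redistribution of C3 at 60 minutes, although CD69 shows that the stimulus works. It does not establish that the receptor is required. A time course is a reasonable next step, with matched vehicle at 15 and 30 minutes and 1, 4 and 24 hours, covering both transient and transcription-dependent changes. We can add cells fixed in suspension to check the adhesion baseline, and an anti-CD3/CD28 arm to test the receptor route.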